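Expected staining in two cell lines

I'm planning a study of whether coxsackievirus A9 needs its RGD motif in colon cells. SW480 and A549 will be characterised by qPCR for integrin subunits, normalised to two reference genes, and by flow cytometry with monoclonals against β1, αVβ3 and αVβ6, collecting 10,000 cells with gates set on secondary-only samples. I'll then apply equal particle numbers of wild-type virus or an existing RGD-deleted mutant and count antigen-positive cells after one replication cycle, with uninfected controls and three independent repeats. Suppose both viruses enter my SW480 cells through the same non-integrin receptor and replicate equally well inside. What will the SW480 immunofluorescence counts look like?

If both viruses use the same receptor and replicate equally, equal particle doses should infect similar fractions of cells, unless something in the handling separates them. I'll check where that could happen.

My first thought is that flow cytometry could miss a little αV integrin, particularly if the cells are detached harshly, and that this might give wild-type virus an extra entrance. To change the counts, that route would have to carry a sizeable share of productive infections. Here, though, entry through the same non-integrin receptor is the premise. Undetected integrin would affect how I describe the cells, but would not alter this prediction.

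Next I consider trypsin, which can clip the exposed RGD-bearing tail of VP1 and make wild-type virus behave like the mutant. Residue from passaging should be negligible after neutralisation in serum, medium changes and attachment. Even clipped virus would still use the RGD-independent route. Likewise, serum vitronectin and fibronectin can occupy integrins, but that matters little when neither virus enters through them.

Finally, I wonder whether equal particles and equal staining really mean the same thing for both stocks. Storage or purification could leave one with more inactive particles, and an antibody directed at the deleted tail would miss the mutant. A severalfold gap would need appreciably different stock quality or that particular antibody specificity, and nothing here suggests either. The deletion lies in a flexible extension that the capsid can do without, while fixation and permeabilisation treat both viruses alike.

I therefore expect similar numbers of antigen-positive SW480 cells with wild-type and RGD-deleted virus, giving a mutant-to-wild-type ratio near one, with both above uninfected background. The absolute percentage will depend on dose. Within the unsaturated range, that match would support RGD being dispensable for infection of these cells.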